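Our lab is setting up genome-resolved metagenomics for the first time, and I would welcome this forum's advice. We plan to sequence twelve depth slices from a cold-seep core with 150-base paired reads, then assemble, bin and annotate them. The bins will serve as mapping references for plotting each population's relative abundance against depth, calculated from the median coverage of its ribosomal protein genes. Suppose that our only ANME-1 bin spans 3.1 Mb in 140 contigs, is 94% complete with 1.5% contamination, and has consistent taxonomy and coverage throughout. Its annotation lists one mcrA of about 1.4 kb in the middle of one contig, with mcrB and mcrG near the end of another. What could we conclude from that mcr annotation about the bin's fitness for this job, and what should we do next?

We might expect mcrB, mcrG and mcrA to sit together, but that expectation comes mainly from cultured methanogens, and an uncultured methane oxidiser need not keep their arrangement. A simple contig break would not explain the separation, because mcrA lies mid-contig. It could be real organisation, a local assembly error or incomplete annotation.

The gene also looks short: 1,400 bases divided by three gives about 467 residues, against roughly 550 or more for a typical McrA. A misplaced start or frameshift could produce that. It would need resolving before we claimed a functional enzyme, but we are only counting a population.

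Could the separation mean we have merged two organisms? A substantial mixture should tend to duplicate markers or give discordant taxonomy or coverage, whereas we have 1.5% contamination and consistency throughout. One misplaced contig remains possible, but it would affect our estimate only if it carried ribosomal protein genes, and even then its coverage agrees with the rest.

Could the conserved mcr genes attract reads from other archaea? They might, but those reads never enter our ribosomal median. Nor does the missing portion of the genome lower that median, since we measure depth over genes we have recovered. Very close strains may be counted together, which is acceptable for a population profile and unrelated to where mcrA sits.

So the annotation leaves the structure of the mcr locus unsettled, but gives us no good reason to doubt the bin as an abundance reference. We can be quite confident that it will serve. We should keep it as it is, map all twelve slices against the full bin set, and plot the profiles as planned.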